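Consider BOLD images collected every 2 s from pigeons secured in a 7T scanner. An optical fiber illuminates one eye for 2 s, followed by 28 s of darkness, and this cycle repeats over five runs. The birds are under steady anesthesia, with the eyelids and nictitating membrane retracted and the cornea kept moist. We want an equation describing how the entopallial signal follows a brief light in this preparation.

Write the signal on trial i as

yᵢ(t) = aᵢ(s ∗ h)(t) + εᵢ(t),

where s is the stimulus boxcar, h is the hemodynamic response, aᵢ is the fraction of input received, and εᵢ is zero-mean noise. Averaging suppresses the noise and leaves ā(s ∗ h).

In awake, habituated pigeons, dozing and eye closure should lower ā. Overnight water restriction and a sip during each light serve to keep it high. Here anesthesia is steady and the eye is held open, so every flash arrives and aᵢ ≈ 1. A reward has no role, and the plain average estimates s ∗ h.

Therefore, define the region using run one, so that selection noise stays out of the estimate. Detrend the later runs, express trials as percent change from their 2 s baselines, and average. Fit s ∗ h by least squares, taking

h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)],

with g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α).

The first term describes the peak and the second the undershoot. The fitted curve applies under this anesthetic.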